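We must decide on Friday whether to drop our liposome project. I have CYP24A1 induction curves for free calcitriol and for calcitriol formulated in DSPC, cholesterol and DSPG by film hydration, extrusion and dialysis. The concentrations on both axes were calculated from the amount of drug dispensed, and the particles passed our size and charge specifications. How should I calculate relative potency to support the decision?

Correct the liposomal concentrations first, or an equally potent formulation could look fiftyfold weaker. Only about 2% of film-loaded calcitriol remains in purified DSPC and cholesterol vesicles, whether negative or positive. That estimate has a narrow evidence base, so assay your stock by reversed-phase chromatography. Multiply each liposomal dose by measured content over assumed content, refit, and divide the free drug's EC50 by the liposomal EC50. Before abandoning the project, substitute unsaturated DOPC for DSPC. Retention should rise to around 60%, while size and zeta potential hardly move.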